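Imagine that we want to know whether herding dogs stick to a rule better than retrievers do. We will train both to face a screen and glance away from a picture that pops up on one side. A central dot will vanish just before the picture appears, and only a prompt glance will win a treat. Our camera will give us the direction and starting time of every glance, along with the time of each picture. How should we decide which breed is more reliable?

Total scores could punish the quicker breed. In hurried humans, glances begun about 100 ms after a cue go mostly toward it, and accuracy then recovers. Should dogs work likewise, their totals will blend that pull, their speed and their lapses. Even the human findings vary between laboratories, so draw the curve yourself. Plot the fraction correct against glance onset minus picture onset, keeping the fastest glances. If it is still rising at the end, try a later deadline and sample beyond 300 ms. Then judge each breed's reliability only where its own curve has levelled off.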